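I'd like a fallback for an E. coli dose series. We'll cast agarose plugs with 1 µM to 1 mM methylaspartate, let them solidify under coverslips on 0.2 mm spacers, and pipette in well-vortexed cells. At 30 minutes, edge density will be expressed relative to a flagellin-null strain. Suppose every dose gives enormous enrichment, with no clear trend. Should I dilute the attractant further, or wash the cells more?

An effect that ignores dose may come from something that all the ratios share. Yours share a reference that can reach the edge only if pipetting puts it there. A liquid introduced around a solid may leave a quiet layer against it undisturbed, and vortexing does nothing for a region that the suspension never enters. Self-propelled cells soon invade such a layer, while drifting ones lag far behind.

For an illustrative 50 µm, your swimmers need seconds and your null strain nearly two hours. You could thus be dividing each dose by a tiny, noisy count. That would make ineffective doses look potent and bury a real trend.

Before diluting or washing, plot the null strain alone around a buffer-only plug, immediately after loading. Non-swimmers can leave an almost empty band before their density levels off. A stagnant layer is the probable cause, though that explanation is untested. If that's the trouble, the band should already be present, and should exclude cell-sized beads while letting swimmers through.

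Then change the reference to swimmers that have no reason to gather. Use your responsive strain with buffer plugs, plus a motile mutant lacking the Tar receptor at each dose, all imaged at 30 minutes. Measure from the agarose boundary in bands of 10 µm or less, scale to the far plateau, and recalculate the series against those controls. Including them on the first day could save you the repeat.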